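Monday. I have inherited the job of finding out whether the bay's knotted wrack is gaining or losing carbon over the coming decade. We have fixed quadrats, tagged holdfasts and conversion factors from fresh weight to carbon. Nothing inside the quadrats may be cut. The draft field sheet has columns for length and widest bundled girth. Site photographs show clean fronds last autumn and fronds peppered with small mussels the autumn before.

My carbon trend will only be as good as the yearly biomass, and those photographs worry me. In a mussel year, the shoots will be stitched together with byssus. If I bundle them shells and all, an extra tenth of girth gives me about a fifth more carbon, which will seem to vanish when the mussels go. If I tease them free, I will snap shoots and reduce the stock myself. A calibration on cleaned plants would warn me of neither.

So I need something I can measure in the worst year. I will replace the girth column with circumference c around all shoots, 2–3 cm above the holdfast, and add a fouling column. Everyone must use the same tape height and tension and leave the tangle alone.

One holdfast will count as one individual, with length L taken to its farthest tip. Plants above 10 cm get both measurements, those of 2–10 cm get length, and the rest get a tally.

Outside the quadrats, I will measure roughly 200 plants that way before harvesting, cleaning and weighing them. I will fit ln(B) = a + b ln(L × c), with B as fresh mass, and try L × c² and length alone alongside it. The small class needs a separate ln(L) fit. I will test site slopes before combining them.

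To return to mass, I will exponentiate each prediction and multiply by exp(s²/2), using the residual log variance s². Then I can sum, divide by quadrat area and apply our carbon factors.

I should budget for roughly double the scatter on the log scale, so I will report quadrat totals. Repeat measurements and nearby harvested quadrats will be my checks. The mussel problem is known only from field experience, so I could gauge it by taping fouled off-plot plants before and after cleaning.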